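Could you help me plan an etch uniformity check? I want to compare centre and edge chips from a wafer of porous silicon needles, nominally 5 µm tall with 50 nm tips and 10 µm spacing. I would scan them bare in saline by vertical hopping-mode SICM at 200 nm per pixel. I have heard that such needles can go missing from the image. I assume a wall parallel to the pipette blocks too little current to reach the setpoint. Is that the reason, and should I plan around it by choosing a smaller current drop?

Bare needles of this kind do vanish under those conditions, so a good chip could look completely etched away. Your explanation is plausible, since the pipette senses little to its sides, but nobody has shown it to be the cause. The pipette might also miss the tips and then push past, bend or snap the shafts. Do not rely on a setpoint change alone. Tilting reveals the needles whichever account is right.

1. Choose unscanned patches on each chip. Set the pipette and its hopping axis to about 33° above the substrate. This fits beneath a water-immersion objective, though another angle might detect better.

2. Plan hops greater than H/sin θ, where H is needle height and θ is that angle. For 5 µm needles, exceed 9.2 µm, and allow more if some may be taller.

3. Expect shadows of about H/tan θ, or 7.7 µm, and align the approach with the rows so they fit within your spacing. You will see only faces turned toward the pipette, so orient every chip alike.

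4. Correct the slope and then rotate each image, because raw needles look like steps. Expect extra noise too. At 45°, it is two to three times the vertical level.

5. Compare needle presence across the wafer. How accurately this processing recovers heights and widths is still unknown, so confirm dimensional differences by electron microscopy.

6. If you need vertical scans for routine checks, first scan a spare cell-free patch of known height, ideally at 25 nm per pixel or finer with the smallest stable current drop. Compare it with untouched neighbours by tilted scanning or electron microscopy. Adopt exactly those settings if the needles appear at full height and stay intact. If they are absent, short or damaged, keep tilting.

For this wafer, run the survey tilted and reject no chip on the strength of a flat vertical image.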